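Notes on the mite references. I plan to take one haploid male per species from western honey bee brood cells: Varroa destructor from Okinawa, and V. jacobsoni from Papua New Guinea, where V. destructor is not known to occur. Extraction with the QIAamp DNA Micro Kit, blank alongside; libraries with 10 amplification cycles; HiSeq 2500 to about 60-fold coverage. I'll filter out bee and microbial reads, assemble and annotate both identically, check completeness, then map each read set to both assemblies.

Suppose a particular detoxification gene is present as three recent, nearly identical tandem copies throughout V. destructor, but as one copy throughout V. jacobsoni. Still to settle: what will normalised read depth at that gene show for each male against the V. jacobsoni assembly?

I usually think of depth-based copy counting in diploids, but all it needs is even sampling and comparable mapping. Haploidy lowers the gene and its single-copy baseline together, so the ratio survives. A tiny male gives little DNA, yet ten amplification cycles at 60-fold coverage should cause bias far smaller than a threefold difference.

Could I have mislabelled a mite? The species look alike and share this host, but V. destructor is the expected mite on Okinawan western honey bees, and it isn't known in Papua New Guinea. A swap is unlikely, and the mitochondrial COI reads will confirm identity anyway.

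Cross-species mismatches could lose some V. destructor reads, but these are close relatives, and normalising to single-copy genes in the same alignment largely cancels that loss. The near identity of the repeats might collapse them in the V. destructor assembly, but against V. jacobsoni all three simply map to one locus.

I therefore expect normalised depth of about 3 for the V. destructor male and about 1 for the V. jacobsoni male, or roughly 180-fold and 60-fold if usable coverage reaches the target.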